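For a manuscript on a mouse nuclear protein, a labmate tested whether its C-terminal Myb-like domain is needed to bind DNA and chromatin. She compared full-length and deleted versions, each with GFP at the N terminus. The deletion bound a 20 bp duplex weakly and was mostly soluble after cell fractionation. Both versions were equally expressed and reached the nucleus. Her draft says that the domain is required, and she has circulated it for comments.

The claim needs a comparison without N-terminal GFP. Both assays share that arrangement, so they could agree through the same artefact. GFP may obstruct a secondary DNA contact, which the full-length protein tolerates because its Myb-like domain still binds. The deletion would then have lost two surfaces, with the whole effect blamed on one. Normal expression and localization cannot exclude this.

I would ask for the following work, with priority on the second and third items.

First, run a prediction of DNA-contacting residues over the whole protein, including both termini, to see where a tag might be in the way.

Second, make both versions with a cleavable tag. Cut it off and separate the products from free tag, protease and remaining fusion. If that proves impractical, test N-terminal and C-terminal fusions of each.

Third, measure affinities for every pair on 20, 40 and 60 bp labelled duplexes at about 1 nM, keeping buffer and GC content constant. A short duplex can conceal a real contribution, so even an untagged result at 20 bp could mislead. Longer probes also help expose dye effects.

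Fourth, compute R = KD(deleted)/KD(full-length) for each condition, followed by R(tagged)/R(untagged). If this quotient differs from one by more than replicate error, the tag is changing the apparent importance of the domain.

Fifth, redo the fractionation with GFP at the C terminus of both versions, or blot for untagged versions using an antibody against a shared region.

Sixth, compare oligomeric states, since the deletion might also disrupt dimerization.

She can keep “required” if binding is lost across tags and lengths. Weaker binding warrants “contributes”, and untagged results should decide any conflict. This artefact rests on narrow evidence and may not apply here. Without the extra work, however, the draft must confine its claim to these fusions and acknowledge possible tag interference.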